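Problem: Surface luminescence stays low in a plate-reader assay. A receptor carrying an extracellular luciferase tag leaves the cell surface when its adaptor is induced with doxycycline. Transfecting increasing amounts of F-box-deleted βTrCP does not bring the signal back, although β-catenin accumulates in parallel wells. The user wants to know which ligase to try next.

A βTrCP-dependent target can resist this construct at every tested dose while a control substrate responds. How often this happens is unknown, so test βTrCP genetically before moving on.

Knock out both paralogs, verify every allele, and restore each separately, since they may differ (HIV-1 Vpu mainly uses βTrCP2). In each line, divide uninduced by induced luminescence. Dependence means this ratio falls toward one in the knockout and recovers with add-back. The wild-type adaptor's advantage over its ligase-binding mutant should likewise vanish and return, unless the mutation also disrupts other partners.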